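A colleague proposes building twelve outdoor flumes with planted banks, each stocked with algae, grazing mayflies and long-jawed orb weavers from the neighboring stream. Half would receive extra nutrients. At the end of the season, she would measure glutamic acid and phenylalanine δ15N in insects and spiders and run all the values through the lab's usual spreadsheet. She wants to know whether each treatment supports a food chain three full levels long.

The usual spreadsheet awards one level for each 7.64‰ added to the glutamic acid minus phenylalanine difference, and that probably shortchanges the final link. Streamside orb weavers appear to contribute a much smaller increase, and the same spiders will be living beside these flumes. A true chain of algae, mayflies and spiders could score around 2.25, leading her to conclude that neither treatment reaches three levels. Replication would not help, since every flume would share the bias.

The sampling can stay as proposed, and so can the mayfly formula, TP = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64. The spider rows should read:

TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64

Here, 1.89‰ is the current working size of the single spider step. Its standard deviation of 1.39‰ belongs in her error propagation. For wholly algal diets, β is 3.4‰. If insects from the planted banks contribute, she should estimate the algal protein share, f, and use 3.4f − 8.4(1 − f).

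I recommend going ahead once the spider formula has been replaced.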